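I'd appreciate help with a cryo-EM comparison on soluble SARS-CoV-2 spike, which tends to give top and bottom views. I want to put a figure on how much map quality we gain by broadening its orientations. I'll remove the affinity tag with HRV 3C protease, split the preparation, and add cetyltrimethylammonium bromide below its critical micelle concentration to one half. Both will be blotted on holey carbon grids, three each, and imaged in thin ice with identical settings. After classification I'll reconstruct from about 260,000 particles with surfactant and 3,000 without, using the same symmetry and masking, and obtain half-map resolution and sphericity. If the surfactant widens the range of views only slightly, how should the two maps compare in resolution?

The surfactant map should have much better resolution, but mainly because it contains about 87 times as many particles. As a rough guide, 260,000 good spike particles might reach 3 to 4 Å, while 3,000 might give 7 to 12 Å, or worse if the views are very restricted.

Averaging 87 times as many images improves the amplitude signal-to-noise ratio roughly ninefold, which carries the half-map correlation to much finer detail. The small set will also refine against a noisier reference and have very few of the rare side views. You would therefore see a large gap even if the surfactant did nothing to orientation, and a slight broadening would add only a little to it. Identical imaging, symmetry and masking don't remove this imbalance. Sphericity is affected too, since directional resolution depends on how many particles contribute in each direction.

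To measure the orientation benefit, draw several random sets of 3,000 particles from the surfactant data and refine each independently, using the same low-pass-filtered starting model and settings as for the untreated set. Compare resolution, sphericity and angular distributions, using the spread among subsets to judge sampling noise. With only slightly broader views, expect the matched maps to be similar, perhaps with a small advantage for surfactant. For a figure that applies at high resolution, collect more untreated particles and compare at several matched counts.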